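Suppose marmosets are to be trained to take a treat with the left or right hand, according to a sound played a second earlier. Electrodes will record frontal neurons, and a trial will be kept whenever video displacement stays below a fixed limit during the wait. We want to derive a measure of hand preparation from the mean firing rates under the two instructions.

Calling the raw rate difference preparation would credit planning with any contribution from movement. For illustration, write firing as r = s(h) + b·m + noise, where h is the instruction, s its direct effect, m the motion, and b the sensitivity to motion. Subtracting the two instructions' averages gives

Δr = Δs + b·Δm.

Acceptance bounds the size of m without forcing Δm to zero. Subthreshold motion can indeed reveal the hand, though that knowledge comes from one macaque, and marmosets need their own test.

If Δm is appreciable, motion should predict h. Hence store continuous traces, reference them before the sound, and run a cross-validated linear classifier over cue and delay on each animal's accepted trials. Compare with shuffled labels.

Success says nothing about b, so next match trials for motion, bringing Δm near zero, and recompute Δr. Equally sized random subsets preserve Δm on average while losing as many trials.

Thus, with chance decoding, use Δr as planned. Otherwise, treat a difference removed only by matching as movement-linked, and keep a persisting one as a potential cue or selection signal.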